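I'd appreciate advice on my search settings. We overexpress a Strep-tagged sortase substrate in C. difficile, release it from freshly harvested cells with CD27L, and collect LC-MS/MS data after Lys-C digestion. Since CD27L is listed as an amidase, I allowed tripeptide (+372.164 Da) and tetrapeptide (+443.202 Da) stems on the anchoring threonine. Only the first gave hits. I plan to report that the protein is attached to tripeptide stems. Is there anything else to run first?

A tetrapeptide missing its first alanine has exactly the formula of an untrimmed tripeptide. CD27L digests of intact cells can yield such stems, whatever the annotation says, so your hits probably begin at D-Glu and end in D-Ala.

Search again with the other trimmed forms, +301.127, +358.149 and +673.292 Da. Then inspect your +372.164 spectra. Losses of 129.043 Da (Glu, with Ala retained) and 89.048 Da (C-terminal Ala) support trimming, whereas 71.037 and 200.080 Da support your reading. Keep the order provisional until several ions agree that the protein's residues cannot explain.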